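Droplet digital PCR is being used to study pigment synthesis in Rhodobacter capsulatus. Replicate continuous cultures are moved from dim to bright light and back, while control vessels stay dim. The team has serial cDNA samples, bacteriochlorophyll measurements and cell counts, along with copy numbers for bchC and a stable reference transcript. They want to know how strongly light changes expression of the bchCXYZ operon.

The natural first move is to report the bright-to-dim ratio for bchC, trusting absolute counts to settle the matter. Consider, though, what the droplets count.

If a fraction p is positive, the mean copies per droplet are −ln(1 − p). Only molecules containing the amplicon contribute. After reference normalization, write gene g's steady-state abundance as N(g) = [P × f(g) + I(g)] × L(g). Here P is initiation at the shared promoter, f is the fraction of transcripts reaching the gene, I is transcription arriving from other promoters, and L is that segment's lifetime.

The bright-to-dim ratio reduces to a common ratio of P if I is negligible and light leaves f and L unchanged. Co-transcription guarantees none of this, so genes may rise, fall or stay flat independently.

Hence, count bchX, bchY and bchZ too. Plot log2[N(bright)/N(dim)] with intervals for each gene and time, beside pigment per cell. Test whether light shifts the log ratio between two genes, in which the reference cancels. Quote one operon response only if all four agree. Until then, even an unchanged count speaks only for bchC.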